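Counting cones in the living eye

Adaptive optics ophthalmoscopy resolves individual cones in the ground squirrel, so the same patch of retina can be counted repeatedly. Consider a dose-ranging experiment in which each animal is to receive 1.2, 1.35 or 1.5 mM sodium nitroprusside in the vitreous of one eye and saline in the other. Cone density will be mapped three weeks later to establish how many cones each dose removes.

At these doses, nitroprusside can also injure the saline eye. A ratio between eyes then understates the loss, and equal damage reads as none. Map both eyes before injection, and calculate each eye's loss as 1 − final density/starting density. Randomize additional squirrels to saline in both eyes, and subtract their mean loss from that of the nitroprusside eyes at each dose, counting each animal once. Evidence for injury to the opposite eye is limited, so measure it by comparing the dosed animals' saline eyes with those same controls.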